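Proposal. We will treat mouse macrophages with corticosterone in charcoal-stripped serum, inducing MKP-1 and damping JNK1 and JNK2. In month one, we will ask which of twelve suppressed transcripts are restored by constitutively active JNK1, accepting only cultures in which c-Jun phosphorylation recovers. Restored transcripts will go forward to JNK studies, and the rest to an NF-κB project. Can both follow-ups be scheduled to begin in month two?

Review. One might ask whether the construct will be active, but the c-Jun requirement takes care of that.

My concern with the timetable is that it lets one member of an enzyme family speak for all those inhibited. Where relatives specialize, restoring one recovers its own targets and leaves the others' targets looking as though the family had nothing to do with them. A substrate that they share gives no warning, since either can phosphorylate it.

In your rescued macrophages JNK2 will still be damped. Any transcript that needs it will stay low and be handed to the NF-κB project, so the JNK list can come out too short, and months may go into the wrong pathway. I can't say whether any of these twelve behaves that way, but the first month's design can't say either.

Please treat a split result as a likely sign of isoform specialization, and insert a stage before the projects diverge. Silence JNK1 and JNK2 individually, verify that the untargeted one is intact, and measure all twelve transcripts side by side. Add a double knockdown if neither does anything alone. In parallel, apply two unrelated pan-JNK inhibitors without hormone, and silence MKP-1 during hormone treatment, bearing in mind that it also acts on ERK and p38. A transcript that falls with both inhibitors, follows JNK2 and is protected by loss of MKP-1 most likely belongs in the JNK project, and should be tested for rescue by active JNK2. Start the NF-κB work with those that verified inhibition of the whole family leaves unchanged.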